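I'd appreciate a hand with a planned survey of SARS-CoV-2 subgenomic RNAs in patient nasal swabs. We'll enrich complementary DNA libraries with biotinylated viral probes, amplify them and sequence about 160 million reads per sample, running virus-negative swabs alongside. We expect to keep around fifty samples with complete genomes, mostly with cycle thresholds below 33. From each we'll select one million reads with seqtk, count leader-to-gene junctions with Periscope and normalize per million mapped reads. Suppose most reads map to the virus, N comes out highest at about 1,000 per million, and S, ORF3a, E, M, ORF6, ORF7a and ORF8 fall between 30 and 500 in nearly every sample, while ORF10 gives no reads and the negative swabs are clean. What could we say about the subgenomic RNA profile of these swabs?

Leader-to-gene junctions distinguish subgenomic RNAs from the genome, so these counts measure the right thing. Clean negative swabs argue against widespread contamination, and because most reads are viral, your subsamples have similar effective depths.

Is one million reads enough out of 160 million? Your values correspond to roughly 1,000 reads for N and a few dozen for the scarcest detected species. Counting error is then about 3% and 20%, respectively, or somewhat more with PCR duplicates. That could swap closely ranked minor transcripts, but it would not undermine their detection or N's overall lead. Zero ORF10 reads puts that junction below a few per million in any one sample, and its absence across fifty samples makes a consistently missed, low-level transcript much less likely. This fits ORF10's lack of a functional canonical transcription-regulatory site, just as N's dominance fits ordinary coronavirus transcription.

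You could therefore say that these swabs share a consistent canonical subgenomic RNA profile. N is the most abundant, at about 0.1% of mapped reads, while S, ORF3a, E, M, ORF6, ORF7a and ORF8 are present in nearly every sample at roughly 2- to 30-fold lower levels. No ORF10 subgenomic RNA is detectable. Report these as relative junction abundances in swabs with enough virus to yield complete genomes.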